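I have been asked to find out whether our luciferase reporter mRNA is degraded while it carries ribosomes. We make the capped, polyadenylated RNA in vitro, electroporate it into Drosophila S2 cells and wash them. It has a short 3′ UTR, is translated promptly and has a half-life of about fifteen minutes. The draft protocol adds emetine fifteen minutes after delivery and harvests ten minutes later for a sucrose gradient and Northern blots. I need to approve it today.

My first question is whether intact mRNA will swamp the fragments. That happens when a reporter is transcribed in the cell, because new full-length molecules keep replacing those that decay. In that case I would give actinomycin D for about one half-life before freezing the ribosomes.

Our RNA, however, arrives in a single dose, and the cells have no template from which to make more. Nothing replenishes it. By the time emetine goes in, the fraction still intact should be roughly 2^(−15/15), or half, so the population is already running down. Actinomycin D would have no reporter synthesis to stop and would only stress the cells.

I will approve the protocol as drafted. We will add emetine to 100 µg/mL, harvest after ten minutes and separate the cleared lysate on 15–40% sucrose. Then we will probe for each end of the coding region. Shortened RNA in the polysome fractions that reacts only with the 3′ probe would support decay running 5′ to 3′ behind ribosomes.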